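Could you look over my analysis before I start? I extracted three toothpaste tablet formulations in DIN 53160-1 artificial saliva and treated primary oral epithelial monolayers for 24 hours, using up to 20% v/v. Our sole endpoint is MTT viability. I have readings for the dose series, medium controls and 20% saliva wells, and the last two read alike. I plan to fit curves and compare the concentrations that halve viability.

MTT readings arise when metabolically active cells reduce the dye to a colored product, and artificial saliva at these percentages generally leaves that activity intact. Saliva becomes troublesome when you measure inflammatory signals, because even the salts alone can drive IL-8 up many-fold in viable monolayers.

You are measuring only viability, and your saliva wells match medium, so go ahead. Subtract the cell-free background, express each reading as a percentage of control, fit the curves and compare the half-viability concentrations with their confidence intervals. Your vehicle and model can stay as they are.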